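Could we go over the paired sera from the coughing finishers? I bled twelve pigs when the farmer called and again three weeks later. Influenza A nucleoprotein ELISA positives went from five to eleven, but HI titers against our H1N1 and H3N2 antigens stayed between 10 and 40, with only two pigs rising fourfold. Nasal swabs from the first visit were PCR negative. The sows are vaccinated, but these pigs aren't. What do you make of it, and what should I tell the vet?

My best bet is that influenza A went through the group, with a strain your HI antigens match poorly. Going from five to eleven ELISA positives indicates active infection, since maternal antibody should be gone or falling in finishers. Nucleoprotein is conserved, whereas HI is strain-specific, so H1N2, pandemic H1N1 or a drifted local strain would fit, with the two rises being cross-reactions. Negative swabs don't exclude it, because shedding lasts only about five to seven days.

Rerun the pairs side by side against a wider panel of recent regional strains, or send them to a reference lab. Check your control antisera, serum pretreatment and antigen back-titration too, since excess antigen lowers titers. Fourfold rises to one antigen in most seroconverters would identify the probable lineage.

I'd tell the vet: "There is good evidence that influenza A circulated around the time of the cough, but the subtype is unknown and other pathogens may have contributed. Don't change the sow vaccine on these results alone."

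To get the virus itself, ask for swabs from 10 to 12 feverish pigs in the first day or two of any new coughing, plus oral fluids from younger pens, for PCR and sequencing. If the cough has lingered beyond two weeks, also test for Mycoplasma hyopneumoniae and PRRSV, starting with the paired sera you already have.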